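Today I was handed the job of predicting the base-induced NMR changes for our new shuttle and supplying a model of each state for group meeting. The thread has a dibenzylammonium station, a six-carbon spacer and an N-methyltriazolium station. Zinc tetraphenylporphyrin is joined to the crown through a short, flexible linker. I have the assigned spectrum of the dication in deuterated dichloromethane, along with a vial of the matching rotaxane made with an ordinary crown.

Copying the ordinary crown's behavior would probably give me the wrong sign for N–CH₃, and an extended model would hide the reason. I need to ask first where the porphyrin can go. Even our short linker can make a turn, and both charge attraction and π-stacking favor a compact dication. The empty triazolium may thus be sitting against the porphyrin face already. Once base moves the crown there, the fold should slacken, removing more shielding than the crown supplies. I will predict roughly +0.6 ppm, which is downfield.

I want proof of ring movement that leaves the methyl out. My markers will be about +1.5 ppm at the triazolium C–H, +0.7 ppm at the CH₂ next to it, and −1.2 ppm at the two CH₂ groups around the ammonium. If they agree, I will count the switch as successful.

The vial gives me a control. I will deprotonate that compound in the same solvent, expecting its methyl to go upfield. I will also examine protons remote from both stations in the porphyrin compound, since movements of 0.1–0.4 ppm there would hint at folding.

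For the models, one optimization will not do. I will search each state several times with CREST and GFN-xTB, then use solvent-accessible surface area and zinc contacts to keep closed, half-open and open families. Each structure gets G = E(gas, DFT) + G(thermal) + ΔG(solvation), because thermal and solvent terms can reshuffle such floppy conformers. Normalizing exp(−ΔG/RT) will give populations, and I must then see whether the populated dication structures really place the methyl over the porphyrin.

At the meeting I should say that folding is inferred chiefly from implicit-solvent calculations. I am more confident of the downfield direction than of its size or explanation.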